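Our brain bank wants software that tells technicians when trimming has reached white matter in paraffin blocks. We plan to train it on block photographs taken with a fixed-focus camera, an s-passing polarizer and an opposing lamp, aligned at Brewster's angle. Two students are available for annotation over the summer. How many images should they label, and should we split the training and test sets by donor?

Split by donor, but look at what the pictures will contain before choosing a number. You are selecting mirror-reflected light to classify a material, and that light probably describes its polish far better than its identity. More examples are a poor substitute for a signal that was barely recorded.

At exact Brewster alignment, brain blocks show strong blade marks and little gray/white contrast. Your students would be guessing at boundaries, and the software might learn the marks, leaving you to conclude that the task is impractical.

Tune the lamp before anyone annotates. Using a face with both tissues, raise it a few degrees and direct it down at the block, with camera and polarizer unmoved. Compare several offsets and take the clearest that shows negligible buried tissue, stripes notwithstanding. Going farther could make the software announce white matter before it is exposed. Lock that position, and avoid pooling exact and offset images, since the tissues' brightness order can reverse between them. Then have the students label a pilot batch by anatomy, adding donors until performance on held-out blocks levels off.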